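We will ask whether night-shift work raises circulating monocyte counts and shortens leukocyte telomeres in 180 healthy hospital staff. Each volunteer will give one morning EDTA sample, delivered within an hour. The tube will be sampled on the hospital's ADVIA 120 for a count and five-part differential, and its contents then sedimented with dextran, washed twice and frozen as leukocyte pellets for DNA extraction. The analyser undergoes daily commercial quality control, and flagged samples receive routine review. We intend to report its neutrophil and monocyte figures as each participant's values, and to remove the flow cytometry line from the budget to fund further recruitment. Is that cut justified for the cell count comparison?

The cut depends on whether the analyser could miscount monocytes in a way that distorts the comparison between groups. The ADVIA 120 separates white cells largely by size and peroxidase staining, so people with inherited myeloperoxidase deficiency can have neutrophils misread as monocytes or large unstained cells. Such people are usually healthy and would not be screened out at recruitment. However, marked deficiency is rare enough that one case or none is expected among 180, and it tends to produce a conspicuous pattern that flagging and routine review should catch. There is also no good reason to expect it to track shift assignment.

Monocyte counts are less precise than neutrophil counts and can differ systematically between methods. With everyone measured on one instrument under daily quality control, a method offset should affect both groups similarly, while random counting error should be modest beside the variation between people. Extra recruitment helps with both that error and the biological spread.

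Sample handling raises little concern. Delivery within an hour leaves little time for cells to deteriorate in EDTA. Dextran sedimentation and washing can change the cell mixture, but they come after the count and so cannot affect it. Flow cytometry would be needed for monocyte subsets or activation markers, neither of which is part of the stated question.

Timing matters more, because leukocyte counts vary with the daily cycle and recent sleep. A morning sample taken after a night on duty is not equivalent to one taken after a night in bed, although flow cytometry would do nothing to remove that difference.

The cut is very likely justified, and the analyser's figures can be reported as planned. The one useful precaution is to standardise and record when each sample is drawn relative to the last shift.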